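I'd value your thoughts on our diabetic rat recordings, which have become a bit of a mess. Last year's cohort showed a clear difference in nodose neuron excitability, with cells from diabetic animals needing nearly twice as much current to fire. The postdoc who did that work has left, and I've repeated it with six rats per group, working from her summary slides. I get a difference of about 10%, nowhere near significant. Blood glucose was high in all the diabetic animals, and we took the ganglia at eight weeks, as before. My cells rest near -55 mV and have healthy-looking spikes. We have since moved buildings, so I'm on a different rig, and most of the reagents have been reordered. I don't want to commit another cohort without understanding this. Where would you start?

I'd start with her raw files and notebook, since my best bet is a difference in method that the slides omit.

1. Reanalyze both cohorts identically, by rat. One or two animals may drive her effect, or the confidence intervals may be compatible.
2. See which group moved. Different controls suggest method, while different diabetics suggest disease severity, so compare weights, glucose and insulin use.
3. Check whether she used ramps and you used steps. Abrupt steps can outrun sodium channel inactivation, so if diabetes reduces sodium current in these cells, the difference might show mainly with ramps.
4. Compare capacitance and spike shape, because a different mix of A-type and C-type neurons could double rheobase.
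5. Ask her about holding potential, pulse length, temperature, culture glucose and time in culture, since the phenotype may fade after plating.
6. Check your rig's current scaling with a model cell.

Then pilot her exact protocol on a few healthy rats. If nothing explains the gap, size any new cohort for a smaller effect. Either way, run ramps and steps on every cell.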